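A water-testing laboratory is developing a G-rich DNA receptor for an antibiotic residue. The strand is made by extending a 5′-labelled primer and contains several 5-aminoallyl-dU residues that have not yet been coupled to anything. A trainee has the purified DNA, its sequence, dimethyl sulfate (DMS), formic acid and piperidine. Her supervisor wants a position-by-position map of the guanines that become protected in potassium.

**1. What should she predict before starting?**

She should expect bands at aminoallyl-dU (X) in both reactions, although the thymine it replaces would leave gaps. Her table therefore needs A, G and X under formic acid, and G and X under DMS. For each position n, she enters a labelled fragment length of n−1.

This table matters most. Without it, each X passed on the way up the gel would shift later calls toward the 3′ end by one purine in the ladder or one guanine in a DMS lane.

**2. How does she produce the gel?**

She anneals one portion in 50 mM potassium chloride and a matched portion in 50 mM lithium chloride, which disfavours quadruplexes. Both receive about 1% DMS for two minutes at room temperature, adjusted so that most strands stay uncut. She quenches, precipitates, and heats them in 1 M piperidine at 90 °C for 30 minutes. On a denaturing gel, she runs them beside untreated DNA, a piperidine-only control, and a formic acid/piperidine ladder prepared from the same modified receptor.

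**3. How does she obtain a trustworthy map?**

She fixes the numbering at a distinctive cluster, because the shortest fragments can be lost. Bands prominent only in the ladder are A, while those also in the lithium DMS lane are G or X according to the sequence. She confirms that the resolved ladder bands equal the number of A, G and X residues in that region.

She then subtracts background, normalises to total lane signal, and calculates guanine protection as 1 − (potassium intensity / lithium intensity). She marks X separately, since mistaking it for an exposed guanine would understate protection.

An X band with piperidine alone shows that cleavage there needs neither DMS nor acid, but a clean control does not rule out X bands elsewhere. The evidence is narrow, and neither mechanism nor band strength is established. She can resolve doubts with a thymine version, comparing patterns rather than exact mobilities.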